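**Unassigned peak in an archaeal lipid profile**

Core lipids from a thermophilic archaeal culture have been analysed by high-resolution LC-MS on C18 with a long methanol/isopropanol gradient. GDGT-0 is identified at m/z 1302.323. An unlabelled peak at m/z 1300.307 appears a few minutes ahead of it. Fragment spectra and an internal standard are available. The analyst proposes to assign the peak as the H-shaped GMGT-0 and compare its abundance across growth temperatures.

**Assessment**

A hasty assignment from mass alone could confuse GMGT-0 with GDGT-1, because a bridge and a ring each remove two hydrogens. The routine fragment check resolves this, and the retention time gives no reason for concern.

Expecting early elution on C18 is misleading when the target is the branched lipid brGMGT-1a, which should be sought just behind brGDGT-1a. Here the lipids are archaeal isoprenoid tetraethers. Their bridged forms normally appear a few minutes before the unbridged equivalents, so the peak is where it belongs.

**Action**

1. Keep the existing early window.
2. Examine the MS/MS spectrum as usual. GDGT-1 readily loses a whole biphytanyl chain, while the bridge in GMGT-0 suppresses that loss.
3. If the spectrum agrees, accept GMGT-0, total the areas of its observed adducts, and normalise to the internal standard.
4. Compare those values across growth temperatures. Obtain response factors if a true ratio of GMGT-0 to GDGT-0 is required.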